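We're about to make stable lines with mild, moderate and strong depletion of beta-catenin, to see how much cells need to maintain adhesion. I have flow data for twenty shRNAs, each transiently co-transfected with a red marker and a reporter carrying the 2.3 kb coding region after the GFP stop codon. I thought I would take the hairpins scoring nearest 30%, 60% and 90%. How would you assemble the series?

Re-score the hairpins on separate reporters carrying 400–650 bp each before assigning any to a tier. A 2.3 kb insert can make knockdown look too small, particularly at sites far from GFP. Your "moderate" hairpin could really be strong, leaving two lines with much the same depletion. Intermediate scores are probably the most vulnerable.

1. Clone native pieces covering your sites, in the sense orientation, right after the stop codon. Let adjacent pieces share a site.
2. Pair every hairpin with its piece and the red marker. Run empty-vector and non-targeting wells for every piece.
3. After 48 hours, multiply percentage positive by geometric mean for green (G) and red (R). Compute 100 × [1 − (G/G₀)/(R/R₀)], where zero denotes that piece's empty vector.
4. Choose hairpins with steady red signals, in tiers separated by more than the disagreement between overlapping pieces.
5. Measure native beta-catenin mRNA and protein in the finished lines, and plot adhesion against those values.

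Don't adjust the old scores by distance. That trend is too noisy and thinly documented to supply a correction.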